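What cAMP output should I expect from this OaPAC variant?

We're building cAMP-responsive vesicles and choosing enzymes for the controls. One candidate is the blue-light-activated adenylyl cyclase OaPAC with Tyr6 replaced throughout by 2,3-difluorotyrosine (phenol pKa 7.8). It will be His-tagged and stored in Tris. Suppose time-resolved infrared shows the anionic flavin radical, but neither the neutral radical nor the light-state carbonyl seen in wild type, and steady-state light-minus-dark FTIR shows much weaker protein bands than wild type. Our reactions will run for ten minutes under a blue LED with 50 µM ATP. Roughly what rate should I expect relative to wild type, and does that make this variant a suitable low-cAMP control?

The spectra invite a simple argument: electron transfer occurs, the subsequent proton transfer fails, no signalling state forms, and the cyclase stays off. The anionic radical supports the first step. The rest assumes that an intermediate which does not visibly accumulate is never formed, and that infrared amplitude tracks catalytic output.

There is a good physical case against both assumptions. Lowering the phenol pKa by about two units changes the proton-transfer kinetics, and a neutral radical consumed faster than it forms would escape detection. The missing carbonyl signal is stronger evidence of a low light-state yield, but it describes a single excitation. Ten minutes under an LED gives each enzyme many opportunities to activate, and the tyrosine and glutamine network might also trigger the cyclase without holding the usual hydrogen bond to the flavin.

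The weak steady-state protein bands are the best evidence for low activity, since that measurement already allows repeated excitation. However, they are weak rather than absent, and they report net structural change under spectroscopic conditions. The movement needed for catalysis could be small, and bound ATP could favour the active conformation. These data establish altered photochemistry, but cannot establish the tenfold or greater loss of output that a useful low control needs.

The remaining details offer no such assurance. A solution pKa of 7.8 does not mean the buried phenol is mostly ionised in Tris, and the His tag is unlikely to disable the variant selectively. At 50 µM, ATP is probably subsaturating, which slows both enzymes. Any substrate depletion would limit the faster enzyme first and bring their endpoints closer together.

Do not use this variant as your low-cAMP control. Plan on a light-driven rate of the same order as wild type, roughly half to fully comparable. My confidence in that range is only modest, because it is a mechanistic forecast, but the risk of substantial cAMP production is enough to reject it for this role.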